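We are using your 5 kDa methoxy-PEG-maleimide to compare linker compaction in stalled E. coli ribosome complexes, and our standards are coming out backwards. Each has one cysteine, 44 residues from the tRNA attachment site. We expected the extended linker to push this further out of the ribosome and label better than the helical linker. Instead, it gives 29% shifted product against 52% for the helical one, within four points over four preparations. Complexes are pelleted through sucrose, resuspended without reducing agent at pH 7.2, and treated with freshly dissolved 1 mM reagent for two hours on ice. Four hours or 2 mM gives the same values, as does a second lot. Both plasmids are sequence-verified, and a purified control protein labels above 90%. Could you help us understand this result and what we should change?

The likeliest explanation is that 44 residues places both cysteines outside the tunnel, where labelling no longer reports compaction. Each construct plateaus at its own level there, which can be lower for an extended chain, so your standards may be fine. Your controls clear the reagent. The unreactive chains may be masked by folding or bound proteins, or oxidised without reductant.

We would move the cysteine to about 20, 25, 30, 35 and 40 residues, keeping the helix inside the tunnel. Count only tRNA-attached chains, divide by each linker's own outer plateau, and find where the ratio crosses one half. The helical linker should cross further from the tRNA.

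To check for oxidation, treat complexes with 1 mM DTT for 15 minutes, desalt into degassed magnesium-containing buffer and label immediately. Alongside, label a reduced aliquot after RNase and SDS treatment. Recovery with reduction alone indicates oxidation, so keep that step. Recovery only after denaturation suggests masking, so try a high-salt cushion.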